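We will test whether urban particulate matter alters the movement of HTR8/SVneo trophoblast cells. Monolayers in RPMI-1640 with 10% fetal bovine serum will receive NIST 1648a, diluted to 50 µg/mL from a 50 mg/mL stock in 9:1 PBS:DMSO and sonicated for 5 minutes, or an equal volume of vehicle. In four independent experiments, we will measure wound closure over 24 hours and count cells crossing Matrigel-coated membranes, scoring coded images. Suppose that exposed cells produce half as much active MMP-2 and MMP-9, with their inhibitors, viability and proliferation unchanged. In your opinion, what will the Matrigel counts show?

The prediction depends on what limits a cell's passage through the insert. To reach the underside, it must get through a basement membrane matrix rich in laminin and type IV collagen, then crawl through a pore. MMP-2 and MMP-9 degrade type IV collagen and are important contributors to trophoblast invasion. Because the decrease is in the active enzymes and their inhibitors are unchanged, net gelatinase activity should fall. Unchanged viability and proliferation mean that similar numbers of cells will be available to cross in both groups.

The exposure itself is reasonably controlled. A 1,000-fold dilution of the stock leaves only 0.01% DMSO, which is too little to be a concern and is matched in the vehicle wells. Coded images guard against biased counting, and four independent experiments are a reasonable basis for detecting a substantial change, provided each experiment is treated as the unit of analysis.

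The main question is whether the cells could compensate. They have other proteases and can squeeze through some gaps without digesting the matrix, so halving two enzymes need not halve invasion. With a continuous Matrigel layer, however, those routes are more likely to soften the decrease than to abolish it, and nothing described suggests a gain in motility that would offset it.

Wound closure will help with interpretation because it depends much less on matrix digestion. Normal closure alongside reduced invasion would point to a defect in crossing the matrix, whereas slower closure would suggest that impaired motility also contributes.

I expect the Matrigel counts to show fewer particulate-exposed cells than vehicle-treated cells on the underside of the membrane. Invasion should be partly reduced, though not necessarily by half.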